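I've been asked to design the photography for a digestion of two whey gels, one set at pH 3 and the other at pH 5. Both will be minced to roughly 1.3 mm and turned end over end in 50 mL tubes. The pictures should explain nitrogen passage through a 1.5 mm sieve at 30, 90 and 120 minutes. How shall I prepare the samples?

My instinct is to dilute until nothing touches. But that treats every contact as an imaging nuisance, and some contacts may be real bonds. If pieces hold together in a process, separating them for measurement discards the size that governs the outcome.

For me, the process is tumbling followed by sieving. Dispersed pictures would probably make the gels look alike and overpredict passage for the stickier one. I might then attribute the whole difference to pepsin.

The pH 3 mince is the sticky one. It can stay on the sieve, probably in clumps, when equally fine pH 5 mince goes through. So I need undisturbed digesta first, and photographs of fresh mince won't substitute.

I'll assign separate tubes to imaging and sieving at each time. Each imaging tube gets poured gently into a wide dish and photographed straight away, with no water, stain or brush. I'll tilt it to see what moves together, leave watershed off, and calculate each object's diameter as 2√(area/π). My main figure will be the share of area in objects above 1.5 mm. Afterwards I'll disperse the same sample and photograph it again. This pairing is untested, so I'll pilot it, using the pH 5 gel to judge chance overlap.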